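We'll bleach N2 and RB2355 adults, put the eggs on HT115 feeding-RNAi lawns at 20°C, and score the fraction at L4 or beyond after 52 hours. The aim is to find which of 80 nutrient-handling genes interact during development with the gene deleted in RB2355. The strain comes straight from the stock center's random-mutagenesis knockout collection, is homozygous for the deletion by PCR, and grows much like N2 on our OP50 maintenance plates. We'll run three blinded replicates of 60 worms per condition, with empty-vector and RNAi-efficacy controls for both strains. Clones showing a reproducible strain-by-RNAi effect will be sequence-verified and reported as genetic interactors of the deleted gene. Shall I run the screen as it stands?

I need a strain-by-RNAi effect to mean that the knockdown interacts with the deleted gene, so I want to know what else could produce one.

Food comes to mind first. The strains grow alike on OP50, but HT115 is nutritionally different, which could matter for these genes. Suppose RB2355 turned out to be slow on HT115 with no knockdown at all. Would I know why? It comes straight from random mutagenesis, so the deletion is one of many mutations, and any of the others might matter on only one diet. Empty-vector plates would show the delay without identifying its source. A severe one would also put nearly every plate at zero by 52 hours, and waiting longer might simply give me interactors of an unknown gene. Retesting hits afterwards wouldn't recover the real interactions I had missed.

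I couldn't predict from these facts that it actually happens. There is experimental evidence, though limited, that it does: an extra mutation impairs copper uptake, and the worms need around twice the usual time to reach L4 on HT115 while looking almost normal on OP50.

A few plates would expose this, so I'd hold the screen. I'd make a fresh deletion in the lab's N2 and compare its development with RB2355 and N2 on both foods, using bleached eggs to keep OP50 off the empty-vector lawns. If the fresh deletion keeps pace with N2 while RB2355 falls behind, the stock's background is the likely cause, and I'd run the 80 clones on the new line.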